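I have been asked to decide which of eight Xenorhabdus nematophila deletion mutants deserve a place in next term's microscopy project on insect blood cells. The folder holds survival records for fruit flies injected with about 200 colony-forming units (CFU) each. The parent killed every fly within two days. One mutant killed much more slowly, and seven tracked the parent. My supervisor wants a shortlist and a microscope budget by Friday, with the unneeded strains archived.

I should retest the seven at lower doses before archiving any. When the parent kills every fly, a mildly impaired mutant may overwhelm the host just as well, even from a few dozen cells. The slow mutant only shows that we could see a large defect.

I will dilute the parent in threefold steps until it kills about 90–95%, then compare all strains at that dose and at three times it. Each group needs over 50 flies, a concurrent parent control and about four days of observation. I will plate the inocula, since underdosing mimics attenuation, and repeat with independent cultures. At a mean of m cells, a fraction exp(−m) of flies receives nothing, which is negligible at 10 CFU but 5% at 3 CFU.

Log-rank tests at each dose, alongside death times and final survival, will set the shortlist. Attenuation at both doses suggests a larger contribution, and attenuation only at the lower suggests a smaller one. Friday's budget will cover one definite candidate and seven undecided strains.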